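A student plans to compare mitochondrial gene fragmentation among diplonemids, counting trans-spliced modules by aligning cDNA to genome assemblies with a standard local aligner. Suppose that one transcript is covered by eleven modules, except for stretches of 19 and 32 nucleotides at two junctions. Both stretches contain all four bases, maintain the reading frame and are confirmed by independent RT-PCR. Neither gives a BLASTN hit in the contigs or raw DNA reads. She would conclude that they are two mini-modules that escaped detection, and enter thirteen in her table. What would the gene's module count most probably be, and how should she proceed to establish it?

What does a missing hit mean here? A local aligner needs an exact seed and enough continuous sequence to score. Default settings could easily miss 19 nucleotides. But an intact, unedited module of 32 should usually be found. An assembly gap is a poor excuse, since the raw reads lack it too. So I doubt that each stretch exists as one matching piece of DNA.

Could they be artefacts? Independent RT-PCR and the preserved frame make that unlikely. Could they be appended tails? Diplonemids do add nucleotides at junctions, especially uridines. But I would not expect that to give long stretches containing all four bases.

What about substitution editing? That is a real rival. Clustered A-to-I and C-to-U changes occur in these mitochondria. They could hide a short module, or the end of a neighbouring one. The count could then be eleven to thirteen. Which end of that range is likelier? A local aligner stops where dense mismatches begin, so an edited module end would look exactly like a gap at a junction. A separate 32-nucleotide module would need editing too, to hide in the raw reads, plus an extra splice. Longer neighbours are the simpler explanation. Would her checks notice? No. RT-PCR and the reading frame describe only the mature RNA.

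So the count is most probably eleven. At each gap, she should extract somewhat more than the gap length of genomic sequence after the upstream match and before the downstream match. She should extend both alignments without gaps, recoding G as A and T as C, then restore the letters.

If differences consistently run from genomic A to cDNA G and genomic C to cDNA T, she should enlarge those modules and enter eleven. If neither flank fits, that stretch stays unassigned while she searches all contigs and reads with the same tolerance.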